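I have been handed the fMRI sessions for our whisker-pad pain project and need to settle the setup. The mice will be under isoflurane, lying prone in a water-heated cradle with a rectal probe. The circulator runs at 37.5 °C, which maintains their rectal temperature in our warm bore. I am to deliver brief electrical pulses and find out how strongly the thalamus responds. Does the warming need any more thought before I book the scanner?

What would worry me is hot water. In water-heated cradles, belly contact over the pipes can reach 45 °C or more in an anesthetized mouse whose rectal reading is normal. With water above about 38 °C, I would measure over the pipes and move to a grid in 36 °C air if they proved hot. But our water is at 37.5 °C and maintains the animals, and that floor cannot heat skin into the noxious range. I will keep the cradle, monitor rectal temperature as usual and book the sessions.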